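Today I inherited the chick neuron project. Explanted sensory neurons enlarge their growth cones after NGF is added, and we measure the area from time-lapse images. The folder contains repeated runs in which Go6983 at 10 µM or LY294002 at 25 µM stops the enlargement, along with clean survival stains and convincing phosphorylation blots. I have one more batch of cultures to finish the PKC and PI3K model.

Before drawing two arrows, I should ask what these compounds have in common. Both reportedly affect L-type calcium channels, which sensory neurons express. I could be looking at one channel effect twice. It would repeat nicely and leave the neurons alive, and the blots would still show inhibited kinases.

Another identical run therefore buys me little. I will spend the cultures on unrelated inhibitors, namely a PKC pseudosubstrate and wortmannin at no more than 1 µM. I need proof that each works throughout, which for unstable wortmannin means fresh additions and a final phospho-Akt blot. Nifedipine and diltiazem get their own wells, and every drug gets a dose series with and without NGF. PMA alone will tell me whether activating PKC is sufficient, although it misses atypical isoforms.

If wortmannin silences Akt and the cones still enlarge, LY294002 was probably acting elsewhere. If the two agree, PI3K may well be real. Channel blockers also lose selectivity at high doses, so that explanation would need knockdown and calcium imaging. For now I will write only "sensitive to Go6983 and LY294002".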